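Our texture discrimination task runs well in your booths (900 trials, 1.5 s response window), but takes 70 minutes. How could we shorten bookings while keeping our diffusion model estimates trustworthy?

I would trim the time between trials first, then reduce the trial count if simulations support it. Seventy minutes for 900 trials is about 4.7 s per trial, so at least two thirds of the booking is spent outside the response window. Your log timestamps will show where it goes.

End each trial at the keypress, use about 400 to 500 ms of fixation and a similar blank interval, and preload the textures. If the design allows, give trial feedback only during practice. At roughly 2 s per trial, all 900 take 30 minutes, which fits a 45 minute booking with instructions, practice and a short rest every 100 to 150 trials. Consent and questionnaires can be done beforehand. Keep the 1.5 s window, because shortening it saves little, cuts off the slow tail and encourages people to lower their decision boundaries.

If you need further savings, about 100 to 200 trials per condition usually gives useful estimates of drift rate, boundary separation and non-decision time, provided there are enough errors. Accuracy around 70 to 85% is helpful. The across-trial variability parameters need much more data, so fix them or estimate them at group level unless they are your focus. Hierarchical fitting lets you use fewer trials for group comparisons, whereas individual differences need more per person. If you need all 900 and cannot speed them up, book two shorter sessions and allow parameters to differ between days.

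Even an unpenalized 1.5 s window can make people demand less evidence as time runs out, which can bias fixed-boundary estimates. This may not hold in every task, so check your data for rare misses together with accuracy declining to roughly chance at the deadline. If you see both, compare fixed and collapsing boundaries, each with drift variability, on predicted misses and late accuracy as well as overall fit.

Before committing, refit your existing data using only the first 450, 600 and 750 trials, which mimics a shorter session better than random sampling does. Then simulate data from known parameters at those lengths, including the deadline and any boundary collapse, and choose the shortest that recovers your effect of interest with acceptable precision.

Pilot the faster version on five or six people, watching accuracy and missed responses. Pacing can itself change caution, so avoid switching partway through a study, or include task version in the model.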